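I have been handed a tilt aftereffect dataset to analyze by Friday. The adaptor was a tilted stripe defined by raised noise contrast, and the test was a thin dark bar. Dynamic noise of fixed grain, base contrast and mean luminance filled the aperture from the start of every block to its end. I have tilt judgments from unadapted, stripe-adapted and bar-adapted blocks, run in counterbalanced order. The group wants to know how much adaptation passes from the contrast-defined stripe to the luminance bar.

Tilt aftereffects depend partly on how closely the background at test resembles the background during adaptation. That causes trouble when a textured adaptor is followed by a bar on blank gray, since weak transfer could then reflect either the new contour type or the lost texture. In such a design I would ask for tests on the adaptor's texture.

Here, though, the noise ran through every block with unchanged statistics. Both adaptors and the test bar had the same surroundings, as did the baseline trials. I have no display to rebuild and can do the ordinary analysis.

For each observer and condition, I will fit P(clockwise) = 1/(1 + exp(−a(x − b))), with x as test orientation, a as slope and b as apparent vertical. Subtracting unadapted b from each adapted b gives the two aftereffects. I will report both with confidence intervals and express stripe-to-bar transfer relative to the bar-to-bar shift. That ratio is fair here because its numerator and denominator had equally well matched backgrounds.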